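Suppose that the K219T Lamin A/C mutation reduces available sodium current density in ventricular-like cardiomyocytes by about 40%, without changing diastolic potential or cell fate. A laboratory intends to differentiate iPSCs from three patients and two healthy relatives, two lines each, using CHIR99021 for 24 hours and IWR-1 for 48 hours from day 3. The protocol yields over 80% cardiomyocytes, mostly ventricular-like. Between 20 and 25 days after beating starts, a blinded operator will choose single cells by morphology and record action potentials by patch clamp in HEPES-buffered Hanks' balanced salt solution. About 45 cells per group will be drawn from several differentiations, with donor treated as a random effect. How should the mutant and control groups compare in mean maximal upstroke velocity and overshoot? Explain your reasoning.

The mutant group should have a lower mean maximal upstroke velocity and a smaller overshoot.

In ventricular-like cells, the upstroke is driven mainly by sodium current, and its maximal rate approximates the net inward current divided by membrane capacitance. With diastolic potential unchanged, 40% less available current density should slow it by very roughly 25–40%. Overshoot should fall less than proportionally, probably by several millivolts. The weaker current carries the membrane less far towards the sodium equilibrium potential before inactivating, while calcium current still supports the peak.

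Pacemaker-like cells have slow upstrokes, and selection by morphology will not exclude them all. To create a false deficit, however, they would have to be substantially more common in the mutant sample. Here cell fate is unchanged, both groups follow the same mostly ventricular protocol, and a blinded operator samples several differentiations. A similar minority in each group would add scatter and slightly dilute the difference. The slower, lower upstrokes expected in mutant cells would therefore reflect their reduced sodium current.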